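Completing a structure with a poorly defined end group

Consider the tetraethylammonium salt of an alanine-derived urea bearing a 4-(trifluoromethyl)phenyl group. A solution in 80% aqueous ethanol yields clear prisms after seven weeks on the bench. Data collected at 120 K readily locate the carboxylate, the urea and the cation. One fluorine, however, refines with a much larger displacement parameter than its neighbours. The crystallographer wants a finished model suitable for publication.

Rotation is the familiar explanation, but this sample's history allows another: hydrolysis of CF₃ to a carboxylic acid. How often this happens is unknown, and the evidence is limited. Because a split model can absorb the ten surplus electrons, composition must be settled before restraints are applied.

Two tests are central. First, omit the terminal atoms and examine the residual density.

| Group | Peaks | Angle | Distance from carbon |
|---|---|---|---|
| CF₃ | Three, or a ring | 106° | 1.33 Å |
| Acid | Two, planar carbon | 123° | 1.21 and 1.31 Å |
| Carboxylate | Two, planar carbon | About 123° | Both 1.25 Å |

Second, analyse the mother liquor by high-resolution negative electrospray, alongside starting solid and separately washed prisms. The hydrolysis product is lighter by 23.998 Da.

A confirmed carboxyl group is refined without restraints and published under its corrected formula. Protons and cations need recounting, since hydrolysis releases acid. A two-site fluorine model is reserved for samples in which CF₃ survives.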